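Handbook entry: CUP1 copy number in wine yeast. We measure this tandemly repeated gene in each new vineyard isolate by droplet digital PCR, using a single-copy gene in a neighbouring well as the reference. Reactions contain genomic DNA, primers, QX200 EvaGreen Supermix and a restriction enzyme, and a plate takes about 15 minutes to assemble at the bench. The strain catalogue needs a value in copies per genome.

The usual practice is to let the enzyme work during setup, but it may barely cut. HindIII-HF and BamHI-HF can leave DNA largely intact in this supermix at room temperature. An intact array enters one droplet and counts once.

1. Choose an enzyme that cuts between repeats and spares both amplicons, so that copies separate and still amplify.
2. Prepare two 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, which is enough to see on a gel.
3. Hold one at room temperature and one at 37 °C for 15 minutes, because warming can decide whether cutting happens.
4. Run both on agarose beside uncut DNA and a digest in the enzyme's own buffer. Evidence on this problem is limited, so check your exact combination.
5. Before making droplets, use a condition that matches the digested control's smear. Check that warming adds no positives to blanks.
6. Confirm copy number against a predigested sample, because a smear cannot prove that every repeat was separated.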